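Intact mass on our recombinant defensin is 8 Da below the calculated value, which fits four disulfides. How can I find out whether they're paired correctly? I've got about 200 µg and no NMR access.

I'd digest the unreduced protein and identify the linked peptides by LC-MS/MS. Your 200 µg is enough, but check the sequence first for cleavage sites between the cysteines, since these determine which bonds you can assign.

Treat 10 to 20 µg with 5 mM N-ethylmaleimide to block stray thiols, then digest at pH 6 to 6.5 to limit scrambling. Try trypsin plus chymotrypsin overnight at 37 °C, each at 1:20 by weight. Defensins often resist, so run a second portion with thermolysin and 2 mM calcium chloride at 60 °C for a few hours. Reduce half of each digest, because linked peptides will disappear and their partners appear. Request EThcD if available, and search with pLink.

If the core stays intact or the cysteines are too close, partially reduce about 50 µg with TCEP at pH 3, using a short time course. Isolate species with one bond opened by HPLC, label with N-ethylmaleimide, then fully reduce and label with iodoacetamide. MS/MS locates each pair by its label.

Before either, run 5 µg on a shallow C18 gradient, as several peaks of identical mass suggest disulfide isomers. If you can get authentic defensin, coelution with matching CD spectra and activity is good supporting evidence, often enough for routine batch checks.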